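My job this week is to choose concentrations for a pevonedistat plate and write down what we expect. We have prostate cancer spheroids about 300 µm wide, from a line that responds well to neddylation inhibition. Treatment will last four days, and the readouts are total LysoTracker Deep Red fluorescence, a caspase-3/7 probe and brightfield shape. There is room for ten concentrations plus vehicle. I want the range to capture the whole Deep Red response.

I first need to decide what the total represents. Pevonedistat can induce senescence, but in a live spheroid Deep Red mainly marks the viable shell. An arrested spheroid may be a little brighter per pixel, yet it ends up smaller than its untreated neighbors. My prediction is therefore a downward curve resembling ATP, with no intermediate peak.

That changes where I put my doses. If I centered them on caspase activation or collapse, I could place the midpoint severalfold too high and undersample the early decline. In a responsive line, half the signal may be gone by roughly 100 nM. Ten threefold dilutions from 5 µM will reach below 1 nM and should cover both plateaus.

I will express totals as a fraction of vehicle and fit a descending sigmoid, allowing two steps if arrest and death separate. Then I will assay ATP in those wells and look for a midpoint within about twofold. The basis for this expectation is narrow, and I would recheck it if we extended treatment long enough for senescence to develop.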